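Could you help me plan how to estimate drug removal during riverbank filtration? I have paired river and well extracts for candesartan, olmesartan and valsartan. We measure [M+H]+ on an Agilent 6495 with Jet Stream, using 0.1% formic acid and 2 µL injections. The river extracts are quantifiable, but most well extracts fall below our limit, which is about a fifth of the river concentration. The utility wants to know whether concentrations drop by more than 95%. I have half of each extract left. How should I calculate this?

The usual approach substitutes half the limit for each missing value, but then your assumption determines the answer. Your data establish only a drop of more than about 80%. You need a limit over four times lower.

Try replacing formic acid with 1 mM ammonium fluoride. On Jet Stream, most sartans can gain about tenfold, which could settle your question where a mere doubling could not. That estimate comes from a single laboratory, so verify it before using your extracts.

Run replicate 5 ng/mL standards under both conditions, with wide windows and a thorough flush between them. Check linearity, then divide each drug's mean fluoride area by its mean formic acid area. Establish new limits where the weaker transition reaches a signal-to-noise ratio of 10, and confirm them in spiked extract.

Reanalyze both sets with labeled standards to correct for suppression. Calculate the percentage drop as 100 × (1 − well concentration / river concentration). For wells still below the limit, insert the limit itself and report a minimum drop.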